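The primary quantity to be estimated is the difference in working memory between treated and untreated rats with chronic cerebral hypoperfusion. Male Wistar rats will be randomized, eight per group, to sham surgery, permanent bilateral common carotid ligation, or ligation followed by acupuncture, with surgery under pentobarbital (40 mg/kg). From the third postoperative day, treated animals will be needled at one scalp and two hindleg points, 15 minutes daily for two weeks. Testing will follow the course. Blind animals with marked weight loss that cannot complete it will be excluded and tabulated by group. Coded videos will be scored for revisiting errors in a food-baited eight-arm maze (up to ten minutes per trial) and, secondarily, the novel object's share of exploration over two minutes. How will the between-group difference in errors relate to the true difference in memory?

The obvious reading is that fewer revisits in treated than in untreated ligated rats mean better working memory. Randomization balances the groups on average, coded videos keep expectations out of the scoring, and counting errors with up to ten minutes allowed makes the measure fairly insensitive to running speed. The sham group will show how large a deficit there was to recover.

What could undo this is loss of vision. Permanent carotid ligation often damages the retina and optic nerve in Wistar rats, and the maze is solved largely by visual cues. Poor sight could add errors among the rats that finish, while excluding the worst affected could leave groups that are no longer comparable. To produce a false benefit, however, either effect would have to fall unequally on the two ligated groups. Both receive the same operation, and the ischaemic injury to the eye begins before needling starts on day three, so they should carry a similar burden. Shared visual loss will exaggerate the apparent memory deficit relative to sham, but between the ligated groups it should mainly add noise and, if anything, narrow the gap. Exclusion is confined to animals that cannot supply a score, and the tabulation will reveal any imbalance. Markedly unequal losses would weaken the comparison, but nothing in the design gives a reason to expect them.

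The obvious reading therefore holds for the primary comparison. The difference in errors should follow the direction of the true memory difference among rats able to perform the task, and give a rough, possibly conservative, measure of its size. It will be reported with a confidence interval, which will be wide with eight or fewer rats per group, and with object preference as supporting evidence. It estimates the effect of the whole treatment procedure against no treatment.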